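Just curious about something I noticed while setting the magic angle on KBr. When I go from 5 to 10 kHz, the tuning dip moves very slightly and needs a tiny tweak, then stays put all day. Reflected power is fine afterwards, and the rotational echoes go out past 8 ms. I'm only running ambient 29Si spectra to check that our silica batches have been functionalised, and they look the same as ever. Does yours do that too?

Yes, that's common in MAS probes, and nothing is wrong. Faster spinning warms the rotor and changes the gas flow around the coil, which nudges the tuning until things settle.

Echoes past 8 ms show that the angle is well set, easily good enough for silica. Just do your final tuning after a few minutes at the working speed, and carry on with your batches.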